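Colony immunoblots are meant to show how much protein yeast secrete when induced. The plate without inducer ought to be blank, but a prolific strain can stain fully. Probably its promoter leaks, and the amplified stain turns modest output into a maximal signal.

Reaching experiments have their own doubtful blank. Volunteers adapting to a rotated cursor are told to drop their aiming strategy so that automatic adjustment can be measured alone. Some strategy probably persists and inflates the estimate. Neither "off" condition guarantees zero.

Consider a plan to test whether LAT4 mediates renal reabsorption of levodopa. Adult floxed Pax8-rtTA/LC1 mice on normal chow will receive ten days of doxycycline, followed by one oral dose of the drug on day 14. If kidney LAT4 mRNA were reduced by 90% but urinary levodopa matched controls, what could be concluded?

The knockout is another unverified blank. Its stock of old transporter, like leaked yeast protein or lingering strategy, can supply an effect that is then attributed elsewhere. Excretion would be biased towards normal, so the result could not establish that reabsorption is independent of LAT4.

Tubule cells retain LAT4 for weeks after the message declines. Cortical loss is around 30% at two weeks and reaches around 90% at five with a booster. Repeat doxycycline (2 mg/mL in 2% sucrose) on days 28–30 and test on days 35–36. Include a week of 40% casein beside an isocaloric 18% group, since reserve capacity can conceal a defect. Immunoblot cortex separately, and require about 90% depletion before interpreting unchanged excretion.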